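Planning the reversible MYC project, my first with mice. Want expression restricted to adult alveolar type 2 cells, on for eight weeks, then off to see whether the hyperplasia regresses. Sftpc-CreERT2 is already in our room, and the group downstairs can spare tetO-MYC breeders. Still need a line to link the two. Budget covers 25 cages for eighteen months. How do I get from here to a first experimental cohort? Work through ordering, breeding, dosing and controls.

Use a ROSA26-lox-stop-lox-tTA line, so tamoxifen starts MYC expression and doxycycline stops it.

1. Order two or three pairs once animal approval is in place. Ask about performance in lung, since linking lines can be weak or silent in a new cross, and live availability, since cryorecovery adds about three months. Without lung data, I'd try ROSA-LNL-tTA. Despite its stronger promoter, ztTA can fail with neuronal CreER drivers, though lung may differ.

2. Cross to Sftpc-CreERT2, then cross double carriers to tetO-MYC. Heterozygous parents give one triple in eight, so make the tTA allele homozygous in breeders to double that. Allow ten breeding cages and fifteen for holding.

3. At eight weeks, inject tamoxifen at 75 mg/kg intraperitoneally for five days. Eight weeks later, start 625 mg/kg doxycycline chow. Monitor weight and breathing.

4. Pilot around month seven with three triples each uninduced, induced and switched off. Stain inflation-fixed lungs for human MYC, pro-SPC and Ki67 before expanding, since success with a reporter doesn't guarantee MYC expression.

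5. Around month twelve, start about eight mice per group: eight weeks on, twelve weeks on, and eight on plus four off. Include oil-treated triples for leak and MYC-negative littermates given both drugs, balancing sexes.

If uninduced mice express MYC, raise the cohort on doxycycline until induction. If tTA is weak, silent or unavailable, use Cre-dependent rtTA, such as CAG-LSL-rtTA3, feeding doxycycline for the eight weeks and withdrawing it for regression.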